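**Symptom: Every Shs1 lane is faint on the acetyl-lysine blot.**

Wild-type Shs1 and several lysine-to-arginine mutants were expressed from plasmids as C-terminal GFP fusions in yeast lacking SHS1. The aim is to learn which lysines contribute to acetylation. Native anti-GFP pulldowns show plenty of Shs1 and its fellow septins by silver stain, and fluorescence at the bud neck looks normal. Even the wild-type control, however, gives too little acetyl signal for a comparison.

The usual response is to load more or expose longer, but neither restores acetylation suppressed by the tag. C-terminal GFP can greatly lower Shs1's signal while sparing assembly, and a short epitope may do likewise.

Express the wild type and mutants untagged in a CDC11-GFP strain lacking SHS1, and capture the complex through Cdc11. Identify Shs1 on a 7.5% gel by its absence from an empty-vector control, then compare acetyl signal divided by Shs1 recovered. N-terminal tags are untested, so check any such alternative against untagged Shs1 first.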